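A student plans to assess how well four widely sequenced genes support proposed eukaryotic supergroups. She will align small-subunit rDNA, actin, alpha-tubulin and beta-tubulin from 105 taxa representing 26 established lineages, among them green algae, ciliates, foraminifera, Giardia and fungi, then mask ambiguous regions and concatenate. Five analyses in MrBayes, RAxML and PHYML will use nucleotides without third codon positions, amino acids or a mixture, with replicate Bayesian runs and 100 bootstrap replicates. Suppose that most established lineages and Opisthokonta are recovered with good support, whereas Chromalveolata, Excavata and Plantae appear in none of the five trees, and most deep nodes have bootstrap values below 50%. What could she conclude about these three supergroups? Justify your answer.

I first wonder what the processing removes besides noise. Masking and dropping third positions both discard variation, but those sites are mostly unalignable or saturated at this depth, so I doubt that they conceal strong support for three supergroups.

Concatenation adds signal, but it also pools biases. Giardia and foraminifera have highly divergent sequences, and long-branch attraction could pull them from their relatives in every analysis. Since all five trees reuse the same genes, I can't count their agreement as five independent rejections.

Does recovering established lineages show that the data have enough power? Only for comparably easy branches. Those lineages are generally younger or well separated, and Opisthokonta can have a clear signal while other ancient, short branches retain almost none. With most deep nodes below 50%, a real supergroup could readily be missed.

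I would conclude that these four genes support Opisthokonta but provide no support for Chromalveolata, Excavata or Plantae, which answers her question. She cannot conclude that the three groups are false, because the alternatives are also poorly supported. To go further, she should test trees constrained to each group's monophyly, repeat the analysis without the longest branches, and ultimately use many more genes.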